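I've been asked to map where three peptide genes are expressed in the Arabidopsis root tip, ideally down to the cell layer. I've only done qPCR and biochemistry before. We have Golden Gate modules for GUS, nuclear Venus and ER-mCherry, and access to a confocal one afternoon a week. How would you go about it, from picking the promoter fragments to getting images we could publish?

I'd use nuclear Venus for all three, because it concentrates weak signal, makes cells easy to assign and pairs well with a propidium iodide wall stain. Check a root single-cell atlas first so you know what to expect.

Take about 3 kb upstream of each start codon, including the 5' UTR, or stop at the neighbouring gene if it's closer. Remove internal BsaI and BpiI sites with single base changes and sequence the clones. Use a triple Venus or histone fusion if available, since small nuclear fluorophores can move between cells. Build GUS versions alongside for whole-seedling surveys and weak promoters, though the stain can spread across layers. ER-mCherry is better saved for double labelling with Venus, as it overlaps with propidium iodide. It can also yield some free mCherry that moves into neighbouring layers, so count only cells with an ER network and a ring around a dark nucleus.

Floral dip Col-0, ideally using a vector with fluorescent seed selection, and keep 15 to 20 T1s per construct. Screen about ten T2 families and retain three independent lines that segregate 3:1 and share the typical pattern. Allow five to six months. Prescreen on a fluorescence microscope to save confocal time, and practise meanwhile on a known marker such as SCR.

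Grow seedlings vertically on half MS for five days. Stain in 10 µg/ml propidium iodide for one to two minutes, rinse and mount in water, using tape spacers to avoid crushing the tip. With a 40x water objective and a pinhole of one Airy unit, scan sequentially: 514 nm excitation with 520 to 550 nm collection for Venus, and 561 nm with 600 to 680 nm for the stain. Take a median section through the quiescent centre and a stack at 1 µm steps for cross sections.

For publication, image about ten roots per line over two sowings, include untransformed Col-0, avoid saturation, and report how many show the pattern. These reporters show transcription, and the peptides may travel further, so support the map with in situ hybridization or the atlas data.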